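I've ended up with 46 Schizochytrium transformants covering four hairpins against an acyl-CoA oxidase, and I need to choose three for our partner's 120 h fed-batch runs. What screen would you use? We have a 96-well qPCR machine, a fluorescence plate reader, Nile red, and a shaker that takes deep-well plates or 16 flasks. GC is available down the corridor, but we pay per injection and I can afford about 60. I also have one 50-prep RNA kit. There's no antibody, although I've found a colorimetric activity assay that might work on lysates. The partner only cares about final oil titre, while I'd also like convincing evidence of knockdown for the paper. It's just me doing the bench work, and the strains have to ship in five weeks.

I'd screen on oil first, then confirm knockdown in the finalists.

1. Week 1: Grow all 46 plus parent in duplicate deep wells in nitrogen-limited production medium. Rank by Nile red signal per culture volume at 120 h, diluting into the linear range.
2. Weeks 2 and 3: Grow seven leaders, covering at least two hairpins, plus parent in duplicate flasks. Extract RNA at 48 and 96 h (32 preps) for qPCR, and measure final titre by GC with an internal standard (16 injections). Knockdown can fade as Schizochytrium cultures age, so report each time separately against the same-age parent.
3. Week 4: Retest the best three plus parent in quadruplicate (16 preps at 96 h, 16 injections).
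4. Week 5: Bank and ship, ideally representing two hairpins to argue against off-target effects.

Freeze spare pellets so you can try the activity assay after shipping.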